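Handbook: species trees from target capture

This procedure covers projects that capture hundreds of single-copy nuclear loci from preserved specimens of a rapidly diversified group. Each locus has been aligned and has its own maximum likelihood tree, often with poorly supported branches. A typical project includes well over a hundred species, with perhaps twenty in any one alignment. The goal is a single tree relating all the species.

Degraded DNA and failed capture leave each locus with only some species. Hybrid weighted ASTRAL usually beats unweighted ASTRAL-III, but can lose that advantage when loci are very sparse.

1. Calculate 1 − (species present/total species) per gene, and see whether those present cluster in clades. Both amount and pattern determine the method.
2. For scattered absences of roughly 80% or more, run Asteroid, unweighted ASTER and ASTRAL-III. Asteroid is usually the most accurate of these. Supply the original trees, since adding supports can arbitrarily resolve polytomies.
3. Above 90%, add Asteroid's splits to ASTRAL-III's search, because ASTRAL-III alone can become unreliable.
4. For scattered absences up to about 60%, use hybrid weighted ASTRAL, which discounts unreliable quartets. Between 60% and 80%, compare it with ASTRAL-III, since the crossover is unknown.
5. For clade-restricted loci, prefer support-weighted ASTRID, which holds up with nearly half the species missing. Both weighted methods should receive uncollapsed trees with aBayes supports rescaled as (3s − 1)/2.
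6. Flag clades that conflict between methods, because these thresholds rest on limited simulations.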